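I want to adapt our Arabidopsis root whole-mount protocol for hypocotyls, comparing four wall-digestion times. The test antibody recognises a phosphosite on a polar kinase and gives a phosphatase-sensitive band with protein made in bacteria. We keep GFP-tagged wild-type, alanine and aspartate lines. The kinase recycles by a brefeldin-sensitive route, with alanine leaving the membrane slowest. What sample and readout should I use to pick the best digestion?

Best answer: You will be reading absent signal as failed access, which works only if the target is certainly present. With a probe for one passing state of a molecule, seeing the molecule gives no such assurance. That state may occur mainly after it has left its usual position.

Here GFP shows all the kinase, while the alanine behaviour points to phosphorylation accompanying exit from the membrane. Wild-type outlines might stay dark at all four times, driving you to digest until the tissue falls apart. The bacterial band doesn't help, because kinases can come out of bacteria already phosphorylated.

Abundant wild-type protein can be unstained, probably because the phosphorylated pool is short-lived and intracellular. An aspartate mimic keeps its epitope regardless of phosphatases, so it can stain at the membrane, provided that your antibody is one of those that bind it.

Check this by blotting aspartate, alanine, wild-type and phosphatase-treated proteins together. If the mimic is strong and the alanine and dephosphorylated lanes are weak, use mimic seedlings for the series. Pick the shortest digestion at which staining follows GFP through the tissue.

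Then test that condition on wild type, with and without brefeldin A, starting at 10 µM for 30 minutes. Confirm that GFP becomes trapped in hypocotyl cells, and look for accompanying internal staining that is missing from a treated knockout lacking relatives with the same epitope.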